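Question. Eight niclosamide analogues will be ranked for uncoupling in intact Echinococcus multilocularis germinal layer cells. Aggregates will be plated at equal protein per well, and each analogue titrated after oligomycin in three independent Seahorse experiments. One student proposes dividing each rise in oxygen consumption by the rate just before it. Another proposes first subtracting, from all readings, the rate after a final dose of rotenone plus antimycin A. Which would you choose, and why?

Model answer. Uneven loading is a natural worry with aggregates, but protein is matched and both methods refer each well to itself. The important difference is that the second method relies on a drug to reveal the background. Such a correction helps only if the drug silences the process, and otherwise removes real activity too. Here it would leave each rise unchanged but bring its denominator close to zero, or below it, so that the ranking would largely reflect noise.

The first method is preferable because intact germinal layer cells can lack any response to rotenone plus antimycin A while remaining responsive to uncouplers. The final rate therefore cannot be presumed non-mitochondrial. As this has little independent support and no established cause, verify it against vehicle, using stocks shown to inhibit mammalian cells.

If it holds, omit the final dose. Calculate (after − before)/before, ensuring that the denominator comfortably exceeds cell-free background, with FCCP and DMSO on every plate. Report each analogue's peak and the concentration producing it, and confirm loss of membrane potential as reduced TMRE fluorescence per aggregate area.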